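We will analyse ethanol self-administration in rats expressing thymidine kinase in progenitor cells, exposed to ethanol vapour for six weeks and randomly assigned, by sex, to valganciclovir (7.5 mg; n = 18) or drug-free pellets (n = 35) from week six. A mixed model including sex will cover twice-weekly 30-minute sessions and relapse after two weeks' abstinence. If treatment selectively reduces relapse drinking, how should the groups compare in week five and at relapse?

Week five precedes treatment, so any group difference then can only reflect allocation and measurement noise. Heavier drinkers could fall into one group by chance and either mimic or mask a later effect. With 18 and 35 rats, the standard error of the difference is the square root of (1/18 + 1/35), or about 0.29 between-animal standard deviations. If intake varies between rats by roughly 30% of the mean, that corresponds to a typical imbalance of about 9%. This could blur a small effect, but would be unlikely to produce or conceal a reduction of a third or more. Randomising within sex prevents systematic bias, and the repeated pretreatment sessions let the mixed model account for stable individual differences. The unequal group sizes cost only a little precision.

Timing is the other consideration. Valganciclovir is converted to ganciclovir, which kills dividing cells that express the kinase and spares existing mature neurons. Progenitors divide over roughly a day, so dosing from week six through two weeks of abstinence spans many cycles and can suppress the cells born during that period. New neurons take several weeks to mature, so an immediate change in drinking is not required, and any relapse effect would most plausibly involve progenitors or young cells. Nothing in this timing conflicts with the supposed selective effect.

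The groups should therefore drink similar amounts in week five, within sampling variation, and the valganciclovir group should drink less than the drug-free group at relapse. If controls escalate above their earlier intake, treated rats should show a smaller rise or none, without necessarily falling below their own baseline. The supporting result is a treatment-by-phase interaction, with a planned contrast showing that the group difference at relapse exceeds that in week five. A significant difference at relapse beside a nonsignificant one at baseline would not by itself establish selectivity.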